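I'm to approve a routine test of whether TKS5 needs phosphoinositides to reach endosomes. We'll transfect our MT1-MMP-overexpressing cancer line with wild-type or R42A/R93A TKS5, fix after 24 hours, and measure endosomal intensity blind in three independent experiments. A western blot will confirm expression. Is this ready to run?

The blot tells me the mutant is present, but nothing tells me its other interactions survive. Breaking a shared part can stop several processes, and I'd blame only the one I was studying. It reminds me of yeast FLO11: deleting it smooths colonies and alters many genes, possibly by feedback, though smoothness itself changes few.

For us, the extra loss is MT1-MMP association. I'd see empty endosomes and call lipids essential when they contribute modestly.

So the plan needs two more constructs. R42A is the lipid test, since it loses detectable binding while keeping MT1-MMP association and most recruitment. R93A is the partner test, losing association and recruitment despite largely normal lipid binding. I'll sign once both are included, each with a lipid strip and an MT1-MMP co-immunoprecipitation.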